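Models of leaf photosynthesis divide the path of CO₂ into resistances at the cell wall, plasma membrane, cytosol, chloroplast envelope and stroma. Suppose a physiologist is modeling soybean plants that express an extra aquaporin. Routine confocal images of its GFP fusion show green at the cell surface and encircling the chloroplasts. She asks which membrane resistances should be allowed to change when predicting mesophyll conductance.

The choice of model depends on whether the circles contain GFP. Under routine settings, a chloroplast's own fluorescence can form a green perimeter, regardless of chlorophyll's distant emission maximum. Taking that perimeter at face value would build an unsupported envelope pathway into every prediction.

The physiologist should first compare the perimeter's green fluorescence lifetime with those of the labeled cell surface and the chloroplast interior. GFP generally has a lifetime of 2–3 ns, whereas chloroplast background usually decays sooner. Spectral unmixing with GFP and unlabeled chloroplast references serves the same purpose. Untagged leaves imaged identically show how strong the background is, for which no dependable general figure exists.

A perimeter without GFP's signature gives no reason to alter envelope resistance. One with that signature still needs markers or immunogold to distinguish the envelope from its surroundings. Until then, the images support only the plasma membrane term as a candidate. Even that change requires physiological measurement, since extra aquaporin can leave mesophyll conductance without detectable change.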